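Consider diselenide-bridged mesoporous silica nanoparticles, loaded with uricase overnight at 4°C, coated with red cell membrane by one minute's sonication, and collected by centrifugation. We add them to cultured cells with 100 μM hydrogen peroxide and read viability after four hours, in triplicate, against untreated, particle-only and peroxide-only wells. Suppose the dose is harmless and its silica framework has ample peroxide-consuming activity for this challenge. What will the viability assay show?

Your result depends on whether peroxide reaches the framework before it injures the cells, so the coat is the first thing to consider. To mask scavenging, it would have to hold back peroxide for a good part of the exposure. Hydrogen peroxide is small and uncharged and crosses red cell membranes readily, and a coat formed by brief sonication is unlikely to be perfectly sealed anyway. At nanoparticle dimensions, equilibration should take roughly seconds or less, so the coat should not be limiting.

The treated wells also differ from the peroxide-only wells in containing uricase, which makes one peroxide for every urate it oxidises. That would matter in medium with added urate, but ordinary medium has only what the serum supplies, roughly a few tens of micromolar at most. This is modest beside your challenge, the framework has capacity to spare, and the particle-only wells contain the same source.

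Finally, the particles could contribute to the readout by scattering light or reducing the viability dye. The particle-only wells account for most of that, although the correction need not be exact, because peroxide oxidises and degrades the framework. To imitate rescue, that remaining difference would have to rival the signal lost through cell injury, which is unlikely at a harmless dose, especially if you change the medium before adding the reagent.

You should therefore see protection. Peroxide-only wells should lose viability, wells with particles plus peroxide should read higher and close to untreated, and particle-only wells should match untreated. The size of the gap will depend on how much 100 μM harms your cells in four hours, which varies with cell type, density and pyruvate in the medium, but the comparison is sound as designed.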